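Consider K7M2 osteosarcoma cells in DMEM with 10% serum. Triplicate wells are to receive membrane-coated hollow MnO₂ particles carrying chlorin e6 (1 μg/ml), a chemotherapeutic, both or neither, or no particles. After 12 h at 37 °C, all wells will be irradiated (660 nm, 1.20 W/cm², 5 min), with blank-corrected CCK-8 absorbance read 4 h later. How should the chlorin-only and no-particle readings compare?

The chlorin-only wells should read clearly lower than the no-particle wells. Chlorin e6 taken up over 12 hours absorbs at 660 nm and generates singlet oxygen, leaving fewer viable cells to reduce the CCK-8 reagent.

The light dose is large, at 360 J/cm², so could it kill cells by itself? That would require appreciable absorption, but water, medium and these unpigmented cells absorb weakly at 660 nm, so heating and direct damage should be slight. Both groups also receive the same exposure, so light alone cannot explain a gap between them. The no-particle wells should stay high, and the drop below the unloaded-particle wells measures chlorin's contribution.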